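**Tracing NAD+ from nicotinic acid when NAD synthetase is missing**

In the small intestine of mice lacking NAD synthetase, oral ring-labeled nicotinic acid (d4-NA) raises unlabeled NAD+ at three hours. Counting only labeled NAD+ misses this rise, even though nicotinic acid brings total NAD+ to nearly the level in dosed wild types. In wild types, the rise is mainly labeled, so the usual counting works.

A ring label follows only the ring. In vitro, the enzyme BST1 swaps the base of nicotinic acid riboside (NAR) for free nicotinamide, giving nicotinamide riboside (NR) without the original ring. This is fast only at high NAR concentrations. NR can become NAD+ without the synthetase. Labeled NAR and unlabeled NR both rise in dosed knockouts, which fits this route, but BST1's role there has not been shown. Another enzyme could make the swap, or reduced consumption could enlarge the pool.

Measuring absolute pools is a workable approach whichever explanation holds.

1. Set up dosed and saline groups of both knockouts and wild types. Gavage d4-NA in saline, using the molar equivalent of 400 mg/kg NR as a starting dose. Freeze the small intestine at three hours.
2. Grind tissue at 50 mg/mL in ice-cold 50% methanol. Mix 600 µL with 600 µL chloroform, spin at 13,000×g for 10 minutes at 4 °C, and repeat on the aqueous phase. Dry that phase, redissolve in water and filter.
3. Quantify NAD+, NAR, NR and nicotinamide per tissue mass by LC/MS with standard curves. Cover M+0 (unlabeled) through M+4, correcting for natural abundance. Retained rings give M+3 or M+4 NAD+, mainly M+3 in wild types.
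4. Within each genotype, calculate Δ = mean(dosed) − mean(saline), with confidence intervals, for unlabeled, labeled and total NAD+.

Check Δtotal against ΔM+0. If the total is unchanged, report no detectable expansion. If the rise is mostly labeled, counting label is adequate. If mostly unlabeled, report pool sizes: increased labeled NAR and unlabeled NR, with nicotinamide unlabeled, support exchange; otherwise leave the route open. If you cannot resolve labeling, report total NAD+ against saline.

Dosing labeled NR behaves differently. It raises labeled rather than unlabeled NAD+ in knockouts but also labels nicotinamide, so the pattern cannot separate exchange from direct uptake.

Whether d4-NA gives an unlabeled rise in other tissues, at dietary doses or under partial synthetase inhibition is not established, so measure total NAD+ there too. Judge the response by Δtotal, and attribute it to BST1 only if removing BST1 as well as the synthetase abolishes the rise.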